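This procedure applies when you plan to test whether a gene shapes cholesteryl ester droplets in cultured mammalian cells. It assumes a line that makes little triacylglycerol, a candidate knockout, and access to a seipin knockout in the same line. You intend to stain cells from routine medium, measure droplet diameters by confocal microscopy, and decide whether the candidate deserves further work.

Most people would image the routine cultures and drop the candidate if it matched the parent. However, sparse droplets near the resolution limit leave little room to see a change. In budding yeast storing only steryl esters, even seipin loss can look mild at 30°C, while 37°C gives more droplets and a pronounced defect. Treat similar masking as a risk in your line, without assuming that warming will help.

1. Check droplet abundance and size in the parent, because these limit what you can detect.
2. Image the seipin knockout alongside it to learn whether the assay reveals a defect.
3. If droplets are scarce, try raising steryl ester supply directly, for example by cholesterol loading. Extra ester probably explains part of the benefit in yeast, but you must test whether it helps here.
4. Check viability, since loading can harm cells.
5. Compare complete size distributions, because tiny and giant droplets can cancel in an average.
6. Record a negative only if the seipin knockout is clearly abnormal under identical conditions. Otherwise, leave the candidate unresolved.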